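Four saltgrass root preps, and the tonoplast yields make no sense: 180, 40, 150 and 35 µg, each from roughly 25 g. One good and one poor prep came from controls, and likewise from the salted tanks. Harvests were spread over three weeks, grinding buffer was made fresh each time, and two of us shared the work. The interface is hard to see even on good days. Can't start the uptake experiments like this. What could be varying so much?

My best bet is recovery from that faint interface, especially if the two of you collect it differently. Salt treatment doesn't explain the split, so first check whether the poor preps share an operator, a sucrose stock or the later harvest dates.

Next likeliest is grinding, since saltgrass roots are tough and get tougher with age. Use young roots, blot before weighing, chop finely, and fix the grinding time and buffer ratio at about 3 mL per gram. The gradient itself could also vary, so check the sucrose by refractometer and disperse the microsomes fully with a glass homogeniser, because clumps sink through.

To separate these, split one pooled harvest and prep it side by side, measuring protein in the microsomes, interface, cushion and pellet. Unequal microsome yields point to grinding. Equal microsomes with unequal tonoplast yields point to the gradient or collection, and a V-ATPase blot will show where the rest went. If most is below the interface even in good preps, your tonoplast may be denser than the cushion, so locate it on a continuous gradient and choose steps either side of its peak.

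Mark the interface on the tube before spinning, brake gently, light it from the side against black card, and always take the same volume at the mark. Dilute it at least fourfold before pelleting at 100,000 g for an hour, and pipette off the supernatant, as that tiny pellet is easily poured away.

If yields stay low, pool preps within each treatment and check proton pumping before starting uptake.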